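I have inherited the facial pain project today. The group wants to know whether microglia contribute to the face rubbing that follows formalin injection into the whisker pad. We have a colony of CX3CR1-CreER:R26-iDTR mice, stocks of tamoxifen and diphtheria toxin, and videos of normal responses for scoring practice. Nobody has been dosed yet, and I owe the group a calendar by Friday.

What else will the toxin remove? Waiting after tamoxifen spares blood monocytes and paw skin macrophages, but it leaves dorsal root ganglion (DRG) macrophages vulnerable. I should suspect the same of the trigeminal ganglion. Ganglion macrophages can promote pain, so filming on day 1 would probably mix their contribution with that of microglia, by an unknown amount.

Their faster return gives me a way out. DRG counts are low on day 2 and normal by day 3, whereas spinal microglia stay mostly absent through day 4. Day 3 is therefore my target. The evidence is slim even for lumbar tissue, and I am extrapolating to the face.

1. I will give four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart. At least three weeks later come two toxin doses of 50 µg/kg, also 48 hours apart. The second marks day 0.
2. I will pilot with about six mice each before toxin and on days 2, 3 and 4. I need Iba1 counts in dorsal horn and lumbar DRG, and F4/80 counts in paw skin. For this project I will add the spinal trigeminal nucleus, trigeminal ganglion and whisker pad.
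3. I will divide each density by its control and take the earliest day with ganglia and skin near one and central counts still low. If none qualifies, I need another approach.
4. On that day I will check rotarod performance and uninflamed mechanical and thermal thresholds against toxin-treated controls, then inject formalin and film.
5. I will stain the same tissues from the filmed mice. Normal early rubbing with reduced late rubbing would not prove selectivity, because macrophage loss can mimic it.

Intraperitoneal clodronate is no shortcut, since it can miss ganglion macrophages. My report must say that microglia are lost throughout the brain and that replacement macrophages may behave differently. Any follow-up lasting several days will need a complementary method.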